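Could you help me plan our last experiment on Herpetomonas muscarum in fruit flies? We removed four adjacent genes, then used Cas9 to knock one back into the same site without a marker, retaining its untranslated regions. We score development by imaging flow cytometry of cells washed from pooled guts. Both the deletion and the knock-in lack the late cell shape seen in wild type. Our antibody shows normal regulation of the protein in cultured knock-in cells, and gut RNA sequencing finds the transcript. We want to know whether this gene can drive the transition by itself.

Add an antibody channel to the cytometry and measure the protein in the very gut cells whose shapes you score. Even a clean knock-in can be regulated properly in a flask and transcribed in the fly, yet have no detectable protein there. Control in these organisms is mainly post-transcriptional and may depend on both environment and genomic context.

First, build a comparison line by returning all four genes as one unbroken segment with native spacing, ideally at the knock-in's copy number. If it rescues, it defines an adequate protein level.

Next, feed that line, wild type, the deletion and the knock-in to parallel batches of flies. Collect the relevant gut region when wild type expresses the protein. Add a collection before the shape distributions separate, provided expression has begun.

Fix and stain all samples together, including cultured knock-in cells, and acquire them with the same laser settings. Do not substitute cultures treated with gut extract, which may keep expressing a protein that disappears in the fly. If recovery is poor, use slides.

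Set the positive threshold on deletion cells recovered from flies. Draw stage gates from morphology alone. Within each gate, compare the positive fraction, intensity and signal location. An average over all cells would make any arrested line look deficient in a late protein.

Then interpret the result. If the knock-in expresses like the rescuing four-gene line but still arrests, the gene is insufficient in this background. If it is dark in gates where controls are bright, suspect the construct. If the expressing gates are empty, you cannot tell whether lack of protein stopped development or stopped development prevented expression.

For either of the last two outcomes, report that rescue failed and sufficiency is undetermined. Another construct design may help, although unregulated expression from an episome can create misleading phenotypes of its own.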